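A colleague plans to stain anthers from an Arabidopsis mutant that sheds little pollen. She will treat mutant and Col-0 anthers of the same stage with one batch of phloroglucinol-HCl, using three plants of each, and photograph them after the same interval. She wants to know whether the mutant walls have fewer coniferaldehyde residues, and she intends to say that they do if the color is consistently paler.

The plan is sound. Pale anthers become misleading when they are used to explain poor shedding, because an anther can barely stain, keep roughly normal lignin autofluorescence, and open normally around aborted pollen. A claim about the cause of poor shedding would therefore need sections and Alexander staining.

Her question, however, concerns only coniferaldehyde residues. These are what phloroglucinol mainly detects, whatever the total amount of lignin and whether or not the anther opens. She should stain as planned and report consistently paler walls as having fewer coniferaldehyde residues.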